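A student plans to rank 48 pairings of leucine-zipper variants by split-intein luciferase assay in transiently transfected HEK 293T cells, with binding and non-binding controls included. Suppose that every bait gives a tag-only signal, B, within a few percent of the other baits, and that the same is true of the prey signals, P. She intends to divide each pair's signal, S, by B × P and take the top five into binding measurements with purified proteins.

1. What follows from the tag-only signals being almost identical?

Every pair has practically the same divisor. Division changes the scale while preserving the order, apart from possible swaps between near ties. The expression-dependent background is also essentially common to all 48 pairs.

2. When would this calculation give a misleading order?

It misleads when B × P varies widely. In this assay and cell system, background rises about fivefold for a tenfold larger product, so division pushes high-product pairs too low. One then fits log S against log(B × P) for dozens of presumed negatives and ranks candidates by their height above the line. Her pairs all occupy virtually one position on that axis, so such a line would subtract the same amount from each.

3. How should she choose her five?

She should calculate S/(B × P) as planned, confirm that the leading pairs stand clear of her non-binding controls, and purify the proteins for the five highest ratios.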